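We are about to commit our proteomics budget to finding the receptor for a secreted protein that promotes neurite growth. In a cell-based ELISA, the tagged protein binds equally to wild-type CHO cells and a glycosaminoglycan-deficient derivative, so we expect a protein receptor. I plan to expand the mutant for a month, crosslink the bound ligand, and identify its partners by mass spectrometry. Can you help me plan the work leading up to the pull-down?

The usual route is to dismiss glycosaminoglycans after equal binding and go straight to receptor hunting. Its weakness is the assumption that the mutant culture is still deficient. Cells bearing heparan sulfate (HS) can be present at low passage and predominate weeks later. Your ELISA would hide them, because the measured mean difference equals the true difference multiplied by (1 − f), where f is the fraction binding like wild type. You could spend the budget chasing a receptor for what is mostly HS binding.

First, and above all, repeat the binding assay while examining both cultures by flow cytometry with anti-HS antibody 10E4. Allow about an hour of recovery in medium after trypsinisation, exclude dead cells with a dye, and set the gate using secondary antibody alone. Estimate f from the mutant histogram.

Second, if you find a mixture, clone it at 0.5–1 cell per well. Confirm single colonies microscopically, test roughly twenty, and retain an HS-negative clone with a positive sibling.

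Third, bank both immediately. Restain during your month of expansion and again at harvest, since you cannot assume stability.

Fourth, compare ligand binding on ice by flow cytometry. Correct each clone's median for its unstained median. The positive clone's value minus the negative clone's estimates the glycosaminoglycan contribution.

Fifth, apply the ligand together with soluble heparin or HS, initially at 0.03–3 µg per 100,000 cells, and run unsulfated hyaluronan in parallel. Selective blocking supports recognition of sulfated chains, but weaker binders may show no clear blocking.

Then decide about proteomics. If binding falls to background on negative cells, postpone the pull-down, because its rationale has gone. If binding persists above assay background on uniformly negative cells, use those cells for it. Bear in mind that HS-independent binding could still involve other glycans or sulfated lipids, so a protein receptor remains a hypothesis.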